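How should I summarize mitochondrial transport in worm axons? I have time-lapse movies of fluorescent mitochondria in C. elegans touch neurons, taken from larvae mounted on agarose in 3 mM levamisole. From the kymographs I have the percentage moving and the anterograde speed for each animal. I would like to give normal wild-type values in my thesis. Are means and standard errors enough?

Those means would describe drug-treated worms. In touch neurons, 3 mM levamisole roughly doubles the moving fraction relative to drug-free membrane restraint, yet lowers anterograde speed by about a quarter, so no single correction fixes both.

Record your baseline under a microfluidic membrane without drug. The evidence is narrow, so also image stage-matched worms with levamisole alone and with levamisole under the membrane at unchanged pressure. Calculate moving divided by total mitochondria per animal. If both treated groups show the same increase, the drug is responsible. Report speed separately, and never pool treated and untreated movies.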